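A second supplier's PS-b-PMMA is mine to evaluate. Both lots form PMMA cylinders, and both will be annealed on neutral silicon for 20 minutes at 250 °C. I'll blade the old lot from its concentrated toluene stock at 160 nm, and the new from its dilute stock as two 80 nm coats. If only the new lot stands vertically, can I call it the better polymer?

The samples end up the same size but get there by different routes. Matching final dimensions doesn't erase history when the pieces can develop structure sooner than they blend, because the first structure may become trapped.

Here the pieces are the new lot's coats, which probably form domains before their interface disappears. Under these conditions, layering alone can turn randomly oriented PMMA cylinders vertical. The comparison therefore flatters the new supplier, and I might credit the chemistry for something the coating did.

I couldn't draw that conclusion, because two coats aren't interchangeable with one of equal thickness. I'll prepare each lot three ways: one 80 nm coat, two 80 nm coats and one 160 nm coat. Cross-sections should show how the thin layers order and whether they connect. I'll credit the lot only for differences between films coated alike.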